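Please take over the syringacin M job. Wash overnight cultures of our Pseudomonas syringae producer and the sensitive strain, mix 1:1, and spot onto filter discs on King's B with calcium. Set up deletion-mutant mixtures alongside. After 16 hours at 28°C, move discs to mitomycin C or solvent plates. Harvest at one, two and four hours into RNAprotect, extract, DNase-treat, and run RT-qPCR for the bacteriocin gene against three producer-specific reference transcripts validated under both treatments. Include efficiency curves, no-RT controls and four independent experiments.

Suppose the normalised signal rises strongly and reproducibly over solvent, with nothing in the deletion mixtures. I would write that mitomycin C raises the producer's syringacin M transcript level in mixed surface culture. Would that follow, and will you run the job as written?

The RT-qPCR signal reflects any amplifiable template matching the primers, divided here by the signal from three reference transcripts. A rise could therefore come from more syringacin M RNA, from another template, or from a shrinking denominator.

Contaminating DNA deserves thought because mitomycin C can induce mobile elements and alter local gene copy number. However, DNase treatment removes most of that template, and the no-RT controls would expose any meaningful remainder. The primers might instead recognise a damage-induced transcript from the sensitive strain or elsewhere in the producer. The deletion mixtures contain both potential sources and give nothing, which ties the signal to the intended gene.

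The denominator could shift because the producer kills its neighbour, or because mitomycin C harms the strains unequally. That would distort normalisation against total RNA or a shared housekeeping gene, but these references are producer-specific and validated under both treatments. Efficiency curves cover unequal amplification. Lysis of induced producers could lose some RNA, yet this would tend to understate induction, and the early harvests limit the problem. Moving discs to fresh medium might itself alter expression, but the solvent discs undergo the same move after the same sixteen hours of competition.

The remaining issue is how far the wording reaches. A bulk measurement cannot distinguish modest induction in every cell from intense induction in a few, and it does not establish protein release, killing, or any role for the sensitive strain. The proposed sentence claims none of these things. It describes the producer's transcript level under the condition actually tested, so neither a monoculture arm nor a killing assay is needed to support it.

The job should go ahead as written. Given a strong, reproducible rise with clean no-RT controls and negative deletion mixtures, the risk of a misleading result is low, and it would follow with high confidence that mitomycin C raises the producer's syringacin M transcript level in mixed surface culture.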